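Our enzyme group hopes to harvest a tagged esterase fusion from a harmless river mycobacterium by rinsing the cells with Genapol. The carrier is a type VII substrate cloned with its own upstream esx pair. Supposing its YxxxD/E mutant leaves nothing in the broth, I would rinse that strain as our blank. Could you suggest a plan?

Make your blank by deleting the esx pair. For one ESX-5 substrate in Mycobacterium marinum, motif mutation stops release but preserves extraction, while pair deletion removes both. Treat them as separate properties in your species.

Rotate intact cells in 0.5% Genapol X-080/PBS for 30 minutes at room temperature. Blot cells, separated extract and TCA-precipitated broth from both constructs, with GroEL for lysis and, where present, PE_PGRS for secretion and extraction. Include dilutions of the parent. Accept the deletion if only the parent's extract gives a band at matched cellular levels, and otherwise try a secretion system mutant and intact-cell staining.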